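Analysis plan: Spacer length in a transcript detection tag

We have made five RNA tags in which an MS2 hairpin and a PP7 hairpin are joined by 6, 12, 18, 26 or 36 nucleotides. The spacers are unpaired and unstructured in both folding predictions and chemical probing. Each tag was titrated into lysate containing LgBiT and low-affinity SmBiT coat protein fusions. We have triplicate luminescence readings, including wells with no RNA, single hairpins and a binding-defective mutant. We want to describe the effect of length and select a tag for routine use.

Compare the tags directly by fold change at matched RNA amounts. For each well, divide luminescence by the mean of the wells containing reporter without RNA on the same plate. This measured value will decide the ranking.

Length needs a different treatment when a spacer pairs into a helix within a rigid junction. There, each added pair turns one hairpin by about 33 degrees, so a shorter tag can be dark while a longer one recovers. Our spacers are unpaired and unstructured, and they hold the hairpins at no fixed angle. We will therefore treat length in nucleotides as an ordinary variable, with no conversion to turns and no periodic fit.

The remaining steps are as follows.

1. Confirm that the single hairpins and the binding-defective mutant remain near background. If they give light, resolve that first, because the signal may not reflect recruitment of both halves to one RNA.

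2. Plot fold change against RNA amount for every tag. Choose a common amount on the rising part of all five curves. Excess RNA places the reporter halves on different molecules and can make a good tag look poor.

3. At that amount, plot the individual replicates and their mean against spacer length. We expect a flat response or a gradual decline as the tether lengthens.

4. Report the mean and standard deviation for each tag. If one departs sharply from its neighbors, check the concentration and integrity of that RNA and repeat the measurement before interpreting it.

5. Select the tag with the highest reproducible fold change. If the leading tags cannot be distinguished, take the shorter one, since it adds less to the transcript.

6. Confirm the choice with a fresh RNA preparation at the same amount, and record its useful concentration range for routine work.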